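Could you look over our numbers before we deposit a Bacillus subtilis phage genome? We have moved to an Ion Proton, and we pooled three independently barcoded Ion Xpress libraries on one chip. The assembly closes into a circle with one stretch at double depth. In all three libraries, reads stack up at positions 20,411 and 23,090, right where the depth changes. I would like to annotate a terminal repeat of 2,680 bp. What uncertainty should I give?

Report 2,680 bp as a likely minimum, with both positions approximate. If library preparation loses terminal DNA, the stacks and depth changes shift inward together, and all three libraries can repeat that error. Either true end could lie roughly 75 bp further out, although this figure rests on little evidence and is no upper bound.

To settle it, Sanger-sequence virion DNA outward from primers inside the repeat, 150–250 bp from each candidate. Each terminus is the base before the untemplated A where the signal roughly halves. Recalculate the length from those bases.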